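Microbiologists tend to assume that the test showing intact CRISPR defence most dramatically will best detect its remnants. However, weakened defences can fail phage plaque tests completely while still excluding plasmids, probably because successive infections swamp partial protection.

Proteasome assays hold a related trap. An inhibitor dose chosen on a sensitive subtype leaves a less sensitive one partly running, so the targeted subunit's share of activity reads low. Both benchmarks flatter the test.

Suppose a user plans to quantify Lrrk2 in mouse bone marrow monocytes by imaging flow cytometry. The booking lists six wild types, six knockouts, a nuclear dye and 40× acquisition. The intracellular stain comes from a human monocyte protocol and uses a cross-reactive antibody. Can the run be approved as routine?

This booking also relies on a benchmark from other material, so a fainter target could go unregistered. Human cells stand in for the intact defence or sensitive subtype, and mouse cells for the overlooked counterpart. Cultured mouse macrophages contain about fivefold less LRRK2, so suspect a false negative, although marrow and this instrument need checking.

Endogenous Lrrk2 may be too scarce to resolve, even after changing clones. Here, adjust the animals:

1. Order BAC transgenics (JAX 012466), which express normal mouse Lrrk2 from its own promoter at human-like levels.
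2. Titrate on transgenic and knockout spleen.
3. Pilot marrow from both, adding nontransgenic littermates.
4. Approve wild types only if littermates separate from knockouts. If only transgenics do, measure those, subtract parallel knockout medians, and report overexpression.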